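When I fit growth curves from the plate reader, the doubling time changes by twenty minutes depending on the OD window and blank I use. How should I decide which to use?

Use a medium-only blank from the same plate, and fit the range where the log of blank-subtracted OD is straight. Fix the blank first, because it largely determines that range: subtracting too much makes early growth look faster, and subtracting too little makes it look slower.

Take the median of several uninoculated wells or, better, read each well before adding cells. Avoid using the first inoculated reading, which subtracts cells too.

Then plot the slope of ln(OD) against corrected OD, using a sliding window of five to seven points. You want the plateau between the noisy start and the slowdown, often around 0.02 to 0.1 in uncorrected-pathlength plate units. Aim for at least two doublings and ten points, use the same OD limits for all strains, and calculate doubling time as ln(2) divided by the slope.

As a check, shift the blank by 0.003 either way. If the answer moves by more than about 5%, raise the lower limit. If there is no plateau, run a twofold dilution series of dense culture to find the reader's linear range, and start from exponential cells diluted further so that lag ends before your window. Include wild type on every plate, since ratios to it usually hold up better than absolute times.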